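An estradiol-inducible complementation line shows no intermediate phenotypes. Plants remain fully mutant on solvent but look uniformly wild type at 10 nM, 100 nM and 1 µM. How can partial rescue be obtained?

Go below 10 nM, because your lowest dose already supplies enough protein for full rescue. With XVE/LexA in moss, the whole graded range can lie below 1 nM, with twofold steps separating developmental states, so space doses closely there. Try 0, 0.01, 0.02, 0.05, 0.1, 0.2, 0.4, 0.6, 1, 3 and 10 nM. The range varies with line and species, so recentre with twofold steps wherever the phenotype changes. The fully mutant solvent control is encouraging, as it means leakiness is not limiting you.

Make serial 1,000-fold concentrated stocks so that every plate receives 0.1% solvent, and add them to cooled medium. Use fresh dilutions and pour from lowest to highest dose, since adsorption and carryover matter at these concentrations. Include the wild type and the untransformed mutant.

Score a quantitative trait in about 20 individual plants per dose. A mixture of fully rescued and fully mutant plants can give a misleading intermediate mean, so plot the individuals. Measure transcript or protein alongside, but locate thresholds by phenotype, because RT-qPCR may not resolve the lowest doses. Include 1 µM before concluding that expression has plateaued, as it can keep rising after rescue is complete.

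If expression and phenotype jump abruptly even between closely spaced doses, screen independent lines for a weaker responder, or give short pulses followed by washing and transfer to plain medium. If expression rises smoothly but the phenotype still switches, the process probably has a threshold. In that case, varying when induction starts or stops is more promising, as it can rescue some organs or stages and leave others mutant. Allow several days after withdrawal, because both estradiol and the protein can persist.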